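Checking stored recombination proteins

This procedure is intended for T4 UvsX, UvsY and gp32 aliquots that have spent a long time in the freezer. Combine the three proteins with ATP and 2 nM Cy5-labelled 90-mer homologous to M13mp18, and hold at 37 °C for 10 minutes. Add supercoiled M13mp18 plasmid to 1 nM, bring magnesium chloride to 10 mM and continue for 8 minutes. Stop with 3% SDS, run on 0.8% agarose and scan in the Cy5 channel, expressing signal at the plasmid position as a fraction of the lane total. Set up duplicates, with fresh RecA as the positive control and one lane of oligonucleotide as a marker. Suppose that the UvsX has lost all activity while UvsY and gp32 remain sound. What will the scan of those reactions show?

I need to work out what could carry Cy5 to the plasmid position without active UvsX. The marker lane contains no plasmid, so it would not reveal spontaneous pairing, and dividing by the lane total would not cancel that background. Negative supercoiling does favour uptake of a homologous strand, but the duplex must first open. With only 2 nM oligonucleotide, 1 nM plasmid and 8 minutes at 37 °C, in magnesium that stabilises the duplex, I expect very little uptake. A substantial amount of denatured or single-stranded M13 could change that, but an ordinary supercoiled preparation should give a trace at most.

I also wonder about the two surviving proteins, which the marker lacks as well. Gp32 coats single-stranded DNA and UvsY helps load UvsX onto it, but neither replaces its ATP-dependent homology search and strand invasion. They could retard the oligonucleotide simply by binding it, except that 3% SDS will dissociate those complexes before the gel. Label must then be base-paired to travel with the plasmid.

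I therefore expect both duplicates to show essentially all their fluorescence in the fast-running free oligonucleotide band, level with the marker. The plasmid position will be blank or barely above background, giving a fraction near zero, since the unlabelled plasmid is itself invisible in this channel. Fresh RecA should give a distinct D-loop band, confirming that the substrates and detection work. The stored set will correctly read as inactive, although the scan alone will not identify UvsX as the failed component.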